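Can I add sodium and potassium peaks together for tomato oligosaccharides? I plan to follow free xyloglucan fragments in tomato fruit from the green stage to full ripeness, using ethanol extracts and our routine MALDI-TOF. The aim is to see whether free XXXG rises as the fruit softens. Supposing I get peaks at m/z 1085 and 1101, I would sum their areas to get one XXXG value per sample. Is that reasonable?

Don't sum them until you have identified 1101. Potassiated XXXG belongs at 1101.312, but sodiated XXXG carrying one additional oxygen belongs at 1101.333, and your instrument won't separate those.

That oxidized sugar occurs in extracts of germinating Arabidopsis seeds lacking the α-xylosidase XYL1. Its presence there doesn't establish either its presence or its absence in tomato, so use the seed procedure as a starting point and check a few extracts from across your ripening series.

1. Spot each again with excess sodium. If 1101 comes from potassium, it should fall against 1085.
2. If it stays, make negative-mode LC-MS/MS your next move. Prepare the extract without glycanase and bring it to 70% ethanol. Use size-exclusion LC with 50 mM ammonium formate plus 0.1% formic acid, coupled to high-resolution MS.
3. Look for [M−H]⁻ at 1061.341 for plain XXXG and at 1077.336 for the oxidized form. This matters most, since a search for 1061 alone would miss the second compound entirely.
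4. Fragment any 1077 ion. Oxidized XXXG shows a cross-ring loss of 136 Da instead of the normal 120, leaving 941. Supporting ions are 131, 149, 293, 353 and 647.
5. Add unmodified XXXG to a portion of wild-type fruit before grinding, and compare it with an unspiked portion. Extra 1077 would point to oxidation during your workup.
6. Keep a separate area for each form, and don't convert their ratio to moles without standards, as the oxidized one may respond much more strongly. Sucrose works as a normalizer only when its level is constant, which you shouldn't assume in ripening fruit.

If you can borrow a high-resolution MALDI instrument, a lone peak 15.974 Da above the sodium adduct settles it as potassium. With nothing but routine spectra, leave 1101 out of your XXXG total and list it as potassiated XXXG, sodiated oxidized XXXG or a mixture.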